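Measurements that share a weak point can agree and still be wrong. In videos of airway cilia, both beat frequency and moving area can suggest activity at chemical doses that kill most of the tissue. Both are calculated from the same flickering pixels, which drifting debris may supply.

Similarly, near-infrared readings of exercising muscle can match at two detector spacings while both understate the fall in oxygenation. The probable reason is that both light paths include overlying fat, where oxygenation changes less. In each case, the second reading inherits the fault of the first.

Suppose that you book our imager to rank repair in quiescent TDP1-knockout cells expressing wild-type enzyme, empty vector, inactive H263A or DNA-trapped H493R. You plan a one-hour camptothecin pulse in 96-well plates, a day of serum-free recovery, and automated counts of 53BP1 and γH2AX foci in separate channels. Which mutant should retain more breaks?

Your two channels draw on one signaling pathway, much as the video readouts draw on one set of pixels. If a genotype stops marking its breaks, both will report recovery. Expect the images to single out H493R, although H263A can hold more breaks while its foci largely clear. That reversal is known from one cell background, and weakened signaling is only a possible explanation.

We therefore ask you to run neutral comets on every line, particularly those that look repaired. Pilot from 25 µM camptothecin to get clear, unsaturated tails, and use the same dose for imaging. Collect untreated, washout and 24-hour samples with vehicle controls in at least three experiments. Score apoptotic-looking comets separately, and rank by treated minus control tail moment at 24 hours.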